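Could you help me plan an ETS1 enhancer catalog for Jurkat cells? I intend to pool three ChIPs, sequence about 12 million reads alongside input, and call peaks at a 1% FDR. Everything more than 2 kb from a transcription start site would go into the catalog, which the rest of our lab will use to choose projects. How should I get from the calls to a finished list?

Add a validation step, because that FDR can leave many peaks that fail ChIP-qPCR. With data like yours, expect about a quarter to lie outside a primary CD4+ T cell DNase map. Nearly all of those are distal, so they would land in your catalog, and they largely fail while inside peaks mostly pass. They are probably mostly false calls, though a stricter score cutoff might remove them equally well.

1. Download such a map and sort peaks by whether their best 250 bp window directly overlaps a sensitive region.
2. Compare the scores of distal peaks in the two groups.
3. Choose about 10 distal outside peaks spanning their score range and 10 distal inside peaks with matching scores.
4. Run qPCR on two fresh ChIPs. A site passes if its mean input-normalized enrichment is at least twice the mean of two negative regions.

If passing follows score in both groups, or both mostly fail, tighten the cutoff. If outside peaks often pass regardless of score, change the map. If only inside peaks pass, build the catalog from the overlapping peaks.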